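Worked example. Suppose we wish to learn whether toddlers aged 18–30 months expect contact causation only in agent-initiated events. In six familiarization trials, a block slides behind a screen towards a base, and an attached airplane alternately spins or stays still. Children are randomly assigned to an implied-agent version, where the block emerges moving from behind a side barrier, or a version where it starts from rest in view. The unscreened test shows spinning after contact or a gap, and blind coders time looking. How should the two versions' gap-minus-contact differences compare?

Toddlers tend to look longer at outcomes that violate their expectations. A child who thinks the block makes the airplane spin by striking the base should be surprised by a gap, while a child who has only learned that one event predicts the other has little reason to be.

Is a hidden start enough to suggest an agent, given that no hand appears? It requires only that children assume an ordinary block entering in motion was set going by someone out of sight. That is a modest inference at this age, after many months of pushing, throwing and watching others do both. The visible start from rest shows that nobody pushed. Some children may miss the implication, which would shrink the contrast without reversing it, and random assignment balances general looking preferences.

If toddlers expect contact only in agent-initiated events, the gap-minus-contact difference should therefore be larger in the implied-agent version: positive there, and near zero when the block starts from rest in view.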